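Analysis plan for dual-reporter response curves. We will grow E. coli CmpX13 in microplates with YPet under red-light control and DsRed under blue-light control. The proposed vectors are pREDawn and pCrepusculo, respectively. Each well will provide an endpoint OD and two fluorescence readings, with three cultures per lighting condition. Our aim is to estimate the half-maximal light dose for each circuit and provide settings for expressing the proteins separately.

DsRed readings from this pair reflect both lamps, being lower per OD without red light than with it. Fitting them against blue alone would hide that dependence, whose cause remains unresolved. We will therefore substitute inverter-free pREDusk and use moderate blue, accepting repression by red and about sevenfold less maximal output. Before fitting, we will measure both reporters over crossed red and blue intensities, from zero to our working maxima, and confirm that each tracks only its own color. Unless the pREDawn pair passes this grid in triplicate, all reported settings will come from pREDusk.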